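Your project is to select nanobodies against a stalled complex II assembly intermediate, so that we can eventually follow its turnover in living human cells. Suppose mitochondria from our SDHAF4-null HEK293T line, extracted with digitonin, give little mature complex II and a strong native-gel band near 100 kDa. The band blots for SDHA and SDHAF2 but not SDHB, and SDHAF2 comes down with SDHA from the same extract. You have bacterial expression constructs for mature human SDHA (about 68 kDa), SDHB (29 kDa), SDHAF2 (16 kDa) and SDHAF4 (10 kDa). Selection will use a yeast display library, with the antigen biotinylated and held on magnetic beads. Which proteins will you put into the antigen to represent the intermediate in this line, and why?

SDHA and SDHAF2 together come to about 84 kDa, and the band runs near 100 kDa. Adding SDHAF4 would bring the sum closer, but this line cannot make it, so it cannot be in this intermediate. SDHA with SDHB would come to 97 kDa, yet the band does not blot for SDHB.

A native gel reports mobility, which depends on shape, bound dye, detergent and lipid as well as protein mass. A gap of 16 kDa after digitonin extraction is well within what those could produce, so I do not need another subunit to explain it, though labs report mixed results on how far such complexes run from their summed mass.

The blots report accessible epitopes at one position, and two unrelated species could migrate together. However, free SDHAF2 should run much further, and its recovery with SDHA supports a real association. A buried SDHB epitope could give a false negative, but SDHB normally joins after SDHAF4 has helped displace SDHAF2. Losing SDHAF4 should therefore stall assembly at the SDHA–SDHAF2 pair, which also fits the shortage of mature enzyme. An unprobed small partner remains possible, though nothing here calls for one.

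What neither antibody reveals is the cofactor. SDHAF2 promotes covalent attachment of FAD to SDHA, helped by a dicarboxylate, and that step precedes the action of SDHAF4. I therefore expect the stalled material to be largely flavinylated. Bacterially expressed SDHA without flavin could present different surfaces, so I would assemble the pair with FAD and fumarate.

The beads will recover yeast that bind any exposed surface, including surfaces shared with the free proteins. Such binders would later report several cellular pools at once, which would confuse a turnover measurement. Placing the biotin on SDHAF2 at least means that SDHA is retained through its partner.

I will use mature SDHA plus biotinylated SDHAF2, purified together as the flavinylated heterodimer, and leave out SDHB and SDHAF4. My two precautions are to confirm covalent FAD by fluorescence of the SDHA band on a denaturing gel, and to deplete the library against beads carrying each protein alone. I am confident that this pair represents the intermediate in this line, though less sure how many complex-specific nanobodies the library will contain.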